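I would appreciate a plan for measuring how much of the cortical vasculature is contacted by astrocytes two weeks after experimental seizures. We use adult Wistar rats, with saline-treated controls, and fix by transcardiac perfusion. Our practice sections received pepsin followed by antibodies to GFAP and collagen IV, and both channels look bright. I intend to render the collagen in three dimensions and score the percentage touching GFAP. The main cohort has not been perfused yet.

A quick collagen rendering would probably understate coverage and could distort the seizure effect. In rat brain fixed this way, the most GFAP-rich segments often have faint or absent collagen IV staining despite pepsin, even in controls. They never enter the rendering, and the groups may lose different amounts. Support for this pattern is limited and its size is unmeasured, so include a pilot.

1. Arrange an independent vessel label before perfusing the cohort. This matters more than any software setting. A cold-perfused fluorescent dextran–acrylamide cast is a reasonable candidate, since it fills mouse vessels almost completely and spares GFAP staining. Tomato lectin can miss roughly two fifths of vessel area in mice. These expectations rest on sparse evidence and need confirming in rats.

2. Check that your label survives processing and passes unbroken through dense GFAP sleeves. Compare GFAP with conventionally fixed tissue, particularly if you try fluorescent gelatin, which can make staining patchy and reduce its area in mice.

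3. Render vessels from the new channel only. Filling holes with GFAP would let the measured signal determine its own denominator.

4. In pilot seizure and saline animals, compare the collagen-negative fraction of GFAP-rich and GFAP-poor segments at matched depth and caliber.

5. Measure how far clearly apposed processes lie from the label, and use that offset to set one contact distance for everyone.

6. For each rat, compute 100 × surface area within that distance of GFAP / total vessel surface area.

7. Recompute using only collagen-positive segments. The difference estimates the error your original plan would have introduced in each group.

Treat the practice sections as descriptive, and do not interpret their gaps as basement membrane loss. Should coverage prove unchanged, use electron microscopy before concluding that the endfeet escaped injury.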